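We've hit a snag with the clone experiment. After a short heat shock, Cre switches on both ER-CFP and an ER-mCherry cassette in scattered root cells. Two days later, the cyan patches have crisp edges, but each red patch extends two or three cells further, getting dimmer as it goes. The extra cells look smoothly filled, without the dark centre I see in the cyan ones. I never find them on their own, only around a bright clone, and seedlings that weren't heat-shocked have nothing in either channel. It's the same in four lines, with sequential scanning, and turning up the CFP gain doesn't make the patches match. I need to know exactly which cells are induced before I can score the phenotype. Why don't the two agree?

The extra red cells are most likely uninduced neighbours receiving mCherry through plasmodesmata. ER-retained protein stays in its cell and leaves the nucleus dark, as your CFP does. Smooth filling that fades away from a clone points to a small, mobile cytosolic pool.

My first suspect is translation starting after the signal peptide, at mCherry's own ATG or Met10, giving fluorescent protein that never enters the ER. Inefficient ER import or cleavage releasing free mCherry could do the same. Any of these would recur across lines.

For now, score induced cells by ER-CFP with a perinuclear ring, outlining them before looking at the phenotype. Confirm on a few clones, using thin sections exposed for the dim cells and a nuclear counterstain, that the red fringe fills nuclei and lacks ER pattern. If the cassettes recombine separately, check that red ER and cyan coincide, and exclude mismatched cells.

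To fix the reporter, try removing mCherry's own ATG, changing Met10 to leucine, and using the signal peptide and start context from your CFP cassette. The cause is uncertain, so check the new version against the cyan boundary. ER-YFP or triple mCherry is a safer rebuild, and H2B-mCherry is another good cell-autonomous replacement.

If the mCherry is fused to the protein causing your phenotype, that protein might move too, so score the fringe separately. A triple mCherry or double GFP tag can confine it, but confirm that the fusion is still active. Either way, take your uninduced control cells from well beyond the halo.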